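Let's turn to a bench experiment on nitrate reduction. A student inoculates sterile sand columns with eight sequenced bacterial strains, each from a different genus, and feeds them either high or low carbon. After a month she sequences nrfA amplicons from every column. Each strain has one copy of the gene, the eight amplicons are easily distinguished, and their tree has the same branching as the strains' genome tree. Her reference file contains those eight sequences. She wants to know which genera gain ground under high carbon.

She should classify the reads against her eight references, using their ordinary lineages, and count them by genus.

Some of you heard nrfA and expected an extra step, so think about when that step is needed. In a natural soil, one clade of this gene can include several phyla, and one taxon can turn up in several clades. Similar references then carry conflicting names, the classifier's bootstrap votes split, and many sequences get no further than Bacteria. There we prefix every rank with the gene clade, so that the votes have somewhere to gather.

Now look at what went into her columns. Each genus contributes one distinct sequence, and the gene tree matches the organism tree. Which conflicting names could split the vote? There are none, and a prefix would tell her nothing new.

So she confirms that reads from each pure strain receive the right name, inspects any poor matches for chimeras or contamination, and compares genus proportions between the carbon treatments, with the column as her unit of replication.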